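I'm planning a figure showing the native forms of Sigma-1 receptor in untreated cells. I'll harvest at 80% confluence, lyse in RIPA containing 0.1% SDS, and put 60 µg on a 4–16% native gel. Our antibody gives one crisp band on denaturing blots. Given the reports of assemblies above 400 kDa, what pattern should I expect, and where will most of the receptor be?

You are carrying a detector from the conditions where it looked selective into others, and naming whatever it finds. Selectivity depends on what else is on display, so the target can acquire signal that belongs elsewhere. In inflamed mouse skin, for example, standard macrophage markers also stain a separate population of immune cells, swelling the apparent macrophage count.

For you, the unfamiliar territory is the native gel. You may well see three regions, and the literature will tempt you to call the highest a giant receptor complex. That would greatly overstate assembly, since untreated receptor in this buffer runs mostly in the bottom, protomer region.

The strong top band is probably non-specific. Its origin is unknown, but it can remain undiminished in knockout cells despite a clean denaturing blot. Put knockout and wild-type lanes in your figure at both 25 and 60 µg, and expect the top to fade at 25. Add cells treated for three hours with 2 µM of the antagonist BD-1047, which should strengthen the faint middle oligomer region at the bottom's expense. Label and quantify as receptor only those two regions, once you have seen them disappear in the knockout.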